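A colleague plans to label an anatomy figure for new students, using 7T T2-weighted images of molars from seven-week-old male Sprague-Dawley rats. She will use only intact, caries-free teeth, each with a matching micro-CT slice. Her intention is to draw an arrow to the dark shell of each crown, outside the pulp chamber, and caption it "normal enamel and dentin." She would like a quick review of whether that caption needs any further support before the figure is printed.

Her caption is correct. Enamel and dentin contain little water and normally appear dark on this kind of scan.

Darkness calls for caution in a different place, namely within the pulp around a carious exposure. There, a dark zone coincides with densely packed inflammatory cells and must not be taken for healing. Her teeth are intact and her arrows point to hard tissue, so that concern does not arise. Nor is she diagnosing pulpitis from bright horns, which would be a mistake in rats this young because their healthy horns are nearly all bright.

She needs only the routine preparation for an anatomical figure. She should pair each MRI slice with its micro-CT slice, use the latter to place the arrow tip within mineralized tissue, and keep the display settings consistent across panels. A shared label for enamel and dentin is sensible, as both are dark. Staining for inflammatory cells would add nothing to this claim.

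The figure should go to print with the caption as proposed.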